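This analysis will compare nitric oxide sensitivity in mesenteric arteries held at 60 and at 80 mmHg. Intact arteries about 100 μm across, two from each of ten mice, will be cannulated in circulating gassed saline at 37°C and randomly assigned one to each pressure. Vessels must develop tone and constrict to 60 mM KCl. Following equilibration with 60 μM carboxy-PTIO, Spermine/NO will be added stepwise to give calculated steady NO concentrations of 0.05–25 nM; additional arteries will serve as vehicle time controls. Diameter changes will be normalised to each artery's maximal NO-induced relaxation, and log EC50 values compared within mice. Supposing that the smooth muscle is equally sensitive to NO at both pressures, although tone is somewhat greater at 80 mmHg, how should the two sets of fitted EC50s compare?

Spermine/NO releases NO steadily while carboxy-PTIO consumes it, setting a concentration that does not depend on pressure. Endothelial NO could add to this, since the scavenger may not intercept it all over such short distances. However, basal release should be modest without imposed luminal flow, and both arteries share the same mouse and scavenger treatment. To separate the curves, that background would have to approach the EC50 and differ substantially over just 20 mmHg, which is unlikely. Greater tone at 80 mmHg allows a larger absolute dilation, but normalising to each artery's maximum removes that difference in scale. The fitted EC50s should therefore be similar, with paired log differences scattered around zero.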